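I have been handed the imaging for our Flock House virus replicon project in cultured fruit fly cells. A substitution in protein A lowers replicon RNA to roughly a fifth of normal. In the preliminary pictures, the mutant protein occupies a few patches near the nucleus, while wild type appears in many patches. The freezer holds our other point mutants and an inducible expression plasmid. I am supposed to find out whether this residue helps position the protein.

Any feeble replicon might look like this. I need two mutants from functionally separate regions with equally reduced RNA and protein at imaging time. I will image all four replicons together and compare patch distances from the nuclear outline, per cell, across repeats. If only my mutant shifts, low replication alone cannot explain it. If the controls shift too, specificity remains unproven. The plasmid is tempting, but either result would need checking during replication. This reasoning comes from hepatitis C, where findings are mixed, so I must check it in our cells.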